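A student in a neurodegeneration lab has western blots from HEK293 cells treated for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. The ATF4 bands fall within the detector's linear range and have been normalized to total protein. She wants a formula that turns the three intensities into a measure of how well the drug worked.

Let V be the basal signal. Stress raises it to S, adding S − V. ISRIB brings it to D, removing S − D. The fraction reversed is therefore (S − D)/(S − V).

In primary cortical neurons, this could understate activity, because ATF4 can persist while translation partly recovers. Findings there are mixed, so neuronal work needs both outputs checked. These lysates come from HEK293 cells, however, where ISRIB suppresses ATF4. She can apply the formula directly, average across independent experiments, and read values near one as nearly complete inhibition.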